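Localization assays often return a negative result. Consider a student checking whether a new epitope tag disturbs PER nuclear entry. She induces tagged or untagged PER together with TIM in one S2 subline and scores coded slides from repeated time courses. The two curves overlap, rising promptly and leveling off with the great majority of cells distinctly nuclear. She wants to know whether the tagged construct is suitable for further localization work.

Overlapping curves can mislead when both are slow and plateau low, because a shortage of importin α1 may hold different constructs to the same pace. Such cultures should be tested with and without added full-length importin α1. Here, however, entry is prompt and nearly complete, which shows that the cells have adequate import capacity. The student can read the comparison at face value without adding another plasmid. She should record onset and plateau for each construct, conclude that the tag has no detectable effect on entry in this assay, and use it.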